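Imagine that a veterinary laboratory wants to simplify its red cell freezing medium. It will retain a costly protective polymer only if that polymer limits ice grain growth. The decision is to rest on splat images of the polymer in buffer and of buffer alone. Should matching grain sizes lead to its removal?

1. Would matching sizes justify removal?

No. Inhibition can depend on cells. Hyaluronate of about 136 kDa and 8% sheep red cells each look inactive, yet jointly reduce grain size by about 40%.

2. How can the laboratory learn whether its polymer does likewise?

It should compare polymer plus cells with buffer plus cells at working dose and density, beside the cell-free pair. A known inhibitor must work in both backgrounds.

3. What settles the decision?

Remove the polymer if both comparisons are negative and the controls work. Retain it if it gives smaller grains with cells.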